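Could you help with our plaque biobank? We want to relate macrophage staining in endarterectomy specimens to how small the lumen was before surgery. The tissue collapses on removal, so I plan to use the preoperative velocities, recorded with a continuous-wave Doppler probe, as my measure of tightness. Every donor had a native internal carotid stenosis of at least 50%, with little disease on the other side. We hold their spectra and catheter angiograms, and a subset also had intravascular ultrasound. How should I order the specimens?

Order them by lumen area estimated from velocity and lesion length together. At a given area, longer carotid stenoses tend to produce faster jets, although resistance arguments predict the reverse. Sorting by velocity would push long plaques toward the tight end, and staining related to plaque extent could then appear related to narrowing.

Here is the plan.

1. Set aside donors with heavy calcification or near-occlusion, for whom this approach is not established. The same would apply to stents or contralateral stenosis of 50% or more.

2. Take the highest peak-systolic velocity (PSV) and end-diastolic velocity (EDV) from each recording, in m/s.

3. Measure total lesion length, L, in millimetres on a diastolic angiographic frame, choosing the projection where it looks longest. Include the whole narrowing. This is the most important addition to your dataset.

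4. Calculate area in mm² twice, as A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63). Revisit the measurements if the answers differ markedly.

5. Use these equations only above 2.02 and 0.63 m/s respectively, and distrust values near those limits. Expect to lose a quarter or more of your donors. Discard areas larger than the normal distal lumen.

6. Mark plaques under about 7 mm, where length has no evident effect.

Findings differ between laboratories, and the coefficients may not suit your probe, so check them in your intravascular ultrasound subset. Use its areas but keep angiographic lengths, because the catheter slides with each heartbeat. Refit velocity against L/A and retest the 7 mm cutoff. In donors withheld from the fit, confirm that the model beats velocity alone and that its errors do not drift with length.

Even then, each area is rough, so make little of small differences in rank and never base treatment on these figures alone.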